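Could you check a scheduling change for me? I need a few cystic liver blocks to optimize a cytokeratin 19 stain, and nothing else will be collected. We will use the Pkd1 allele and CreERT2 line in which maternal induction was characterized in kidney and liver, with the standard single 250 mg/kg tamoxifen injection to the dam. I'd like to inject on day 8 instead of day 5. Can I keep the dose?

Cystic sections like these arise when tamoxifen passes through the milk, activates CreERT2 and removes Pkd1 from bile duct cells, which then grow into cysts. Delaying the injection is a real problem for kidney work in this line, where measured deletion is down to about 1% by day 8. You are collecting only liver, however, and liver cyst formation does not noticeably decline with induction between days 5 and 10. Your stain needs cyst lining to bind to, and no conclusion rests on a deletion percentage, so a calibration across ages would add nothing useful.

Inject the dam, genotype the pups and allow your usual interval for liver cysts to develop. Fix and embed the tissue just as you will for later experiments, including a Cre-negative liver for normal ducts. Choose cyst-rich blocks from a routine H&E section. Then compare retrieval conditions and antibody dilutions on neighboring sections, with a control lacking primary antibody.

Go ahead on day 8 at 250 mg/kg.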